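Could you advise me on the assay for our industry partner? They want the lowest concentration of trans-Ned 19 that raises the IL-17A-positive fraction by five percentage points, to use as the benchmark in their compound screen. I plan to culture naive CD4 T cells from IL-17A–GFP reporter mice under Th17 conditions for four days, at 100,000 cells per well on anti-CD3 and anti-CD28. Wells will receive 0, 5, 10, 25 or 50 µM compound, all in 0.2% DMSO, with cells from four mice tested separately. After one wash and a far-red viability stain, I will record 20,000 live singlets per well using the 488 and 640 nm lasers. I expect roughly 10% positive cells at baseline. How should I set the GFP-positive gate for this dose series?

The obvious choice is one gate, set on reporter-negative Th17 cells in vehicle and applied to every dose. That works only if the compound leaves background green fluorescence unchanged.

DMSO is constant, so it cannot explain a dose trend, and the far-red viability dye should contribute negligible GFP signal. The compound is harder to dismiss. Trans-Ned 19 is fluorescent and accumulates in acidic organelles, so one wash may not remove it. Its excitation is mainly ultraviolet, which argues against detection at 488 nm, but four days of loading at up to 50 µM could make weak excitation matter. Lysosomal disturbance or altered cell size could also change autofluorescence.

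Either effect could push negative cells across a fixed gate, mimicking the five-point increase. Untreated controls would miss this, and adding compound just before acquisition would not reproduce prolonged exposure. Moving the gate by eye in reporter samples could instead erase real, dim expression.

Counting is not limiting, since 10% of 20,000 gives 2,000 positive events, and variation between mice will probably dominate. However, inhibiting calcium signalling could favour differentiation at one dose while suppressing activation or survival at another, so the response need not rise steadily.

The gate should therefore be set separately for each dose, using non-reporter cells of the same strain, polarised, treated, washed and stained in parallel. Place each boundary at the matched control's 99.5th percentile, apply it to all four reporter cultures, and subtract the control's positive fraction. Report the lowest tested concentration giving a mean increase of at least five points over each mouse's own vehicle value, with its confidence interval.

A background shift is plausible but unproven, and confidence in this gating is high either way, because the gates will coincide if none occurs. As one precaution, compare live-cell yields before naming the benchmark, since selective loss of negative cells could also raise the fraction.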